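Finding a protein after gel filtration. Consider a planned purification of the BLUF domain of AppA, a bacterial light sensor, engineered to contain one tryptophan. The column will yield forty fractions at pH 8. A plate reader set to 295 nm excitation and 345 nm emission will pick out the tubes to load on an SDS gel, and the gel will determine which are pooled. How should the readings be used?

Use them as a simple map of where material elutes. Read an equal volume of each fraction, subtract the value for running buffer, and plot the result against elution volume. Load samples from across each peak, including its shoulders, beside molecular mass markers. Stain the gel and look for a strong band of the expected size.

How much one needs to know about a signal depends on the claim it must support. This AppA domain gives substantial fluorescence at these wavelengths even when it contains no tryptophan. An investigator who wants to infer one residue's exposure or motion must therefore measure a tryptophan-free variant first.

Here the fluorescence merely selects tubes for electrophoresis. Light from another part of the domain still marks the right tubes, and a peak due to some other protein is judged by its bands on the gel. No conclusion rests on which residue emitted, so the buffer blank is sufficient. Pool the fractions with the cleanest band at the expected mass and continue the purification.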